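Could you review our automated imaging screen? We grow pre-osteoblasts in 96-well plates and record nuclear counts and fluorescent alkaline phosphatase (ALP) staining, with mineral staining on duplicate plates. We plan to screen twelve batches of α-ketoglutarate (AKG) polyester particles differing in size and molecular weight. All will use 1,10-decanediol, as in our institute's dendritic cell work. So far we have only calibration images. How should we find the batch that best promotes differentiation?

Change the library before you image it. All twelve batches share an ingredient that can turn an osteogenic particle into an inhibitory one, so your winner might merely be the least harmful. Pre-osteoblasts readily take up AKG polyesters and receive a diol molecule with each AKG. Expect decanediol particles to lower ALP and those made from the better tolerated 1,8-octanediol to raise it. Success in dendritic cells does not establish suitability here.

1. Build the library on octanediol, keeping one decanediol comparator. Melt equal masses of AKG and octanediol, which are equimolar, and stir without catalyst for 36 hours at 120 °C under vacuum. Expect about 11–12 kDa.
2. Make a more hydrophilic version by including 6 kDa PEG at the same mass as AKG. Check the proton NMR peak near 3.65 ppm, aiming for roughly 13% by weight. Excess PEG makes the polymer water-soluble.
3. Precipitate the plain polymer from dichloromethane into methanol, and the copolymer from methanol into water.
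4. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenize for particles near 1 µm, or probe-sonicate for two minutes for roughly tenfold smaller, usually more potent ones. Evaporate the solvent and wash.
5. Titrate each size. Starting points in 24-well plates are 60 µg for large particles and 20–30 µg for small ones. Your wells have about a sixth of that area, so bracket 10 µg and 3–5 µg.
6. Put untreated, free-diol and size-matched PLGA wells on every plate. A hit must beat all three in ALP and mineral staining. Normal nuclear counts with free diol are insufficient, because engulfed particles may deliver more internally.
7. Check hits for macrophage cytokine expression with and without lipopolysaccharide, since decanediol particles can intensify stimulated inflammation.

The evidence covers only these two diols, so use your comparator to confirm the ranking.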